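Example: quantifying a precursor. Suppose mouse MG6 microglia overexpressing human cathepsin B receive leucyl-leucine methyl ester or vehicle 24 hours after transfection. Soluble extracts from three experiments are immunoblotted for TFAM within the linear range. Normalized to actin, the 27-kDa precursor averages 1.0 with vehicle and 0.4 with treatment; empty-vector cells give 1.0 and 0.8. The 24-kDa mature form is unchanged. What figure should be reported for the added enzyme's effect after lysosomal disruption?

Your comparison has to separate the added enzyme's contribution from what lysosomal disruption does anyway. Treatment leaves 80% of the precursor in empty-vector cells and 40% in overexpressing cells, so the relevant ratio is 0.4 divided by 0.8.

One concern is that a human enzyme might be missorted in mouse cells and reach TFAM without any leakage. Lysosomal delivery relies on a signal peptide and mannose-6-phosphate recognition, both of which are conserved between these species. Excess enzyme that overwhelms sorting tends to be secreted, largely as proenzyme. To explain your result, mislocated enzyme would also have to act preferentially after treatment, since each group is compared with its own vehicle control. If the two vehicle values share a common scale, their equality argues further against appreciable basal cleavage.

The other concern is whether ordinary blot normalization suits these cells. It assumes that the reference protein stays intact and that extraction is comparable, either of which could fail when lysosomal proteases escape. However, actin degradation would raise the normalized precursor signal, and a general extraction or loading problem should also shift mature TFAM. The unchanged 24-kDa band makes a twofold artifact unlikely. It also fits the biology, because mature TFAM is sheltered inside mitochondria while the precursor passes through the cytosol.

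I would report that added cathepsin B lowers precursor TFAM by a further 50% after lysosomal disruption, relative to treated empty-vector cells. Give the underlying decreases of 60% and 20% alongside it, a difference of 40 percentage points on the vehicle scale, and calculate the uncertainty from the ratios in the three experiments. The full 60% would include the treatment's background effect. Describe the figure as a reduction in precursor abundance, since this blot alone does not establish direct cleavage.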